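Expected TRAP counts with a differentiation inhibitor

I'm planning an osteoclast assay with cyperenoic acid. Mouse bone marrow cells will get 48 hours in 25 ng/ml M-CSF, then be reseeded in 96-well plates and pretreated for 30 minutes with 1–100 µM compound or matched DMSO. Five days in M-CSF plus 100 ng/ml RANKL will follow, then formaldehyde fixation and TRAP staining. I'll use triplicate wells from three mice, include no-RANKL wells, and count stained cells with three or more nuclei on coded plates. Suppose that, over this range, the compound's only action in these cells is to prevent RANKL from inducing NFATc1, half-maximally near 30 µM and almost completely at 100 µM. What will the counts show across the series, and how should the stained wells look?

A fall in osteoclast number could in principle reflect precursor death, which would require substantial cell loss at the upper doses. Here the compound's only action is to block NFATc1 induction, so M-CSF-driven survival and proliferation remain intact. Solvent is matched, at about 0.1% if a 100 mM stock is used. Killing therefore does not explain the decline.

Supply and timing also seem adequate. A 200 µl well at 30 µM holds 6 nmol of compound, far more than any plausible cellular target could bind. Thirty minutes should allow a small lipophilic acid to enter, while NFATc1 builds over a day or two. The roughly 5 ng of M-CSF and 20 ng of RANKL are more liable to run down, but routine replacement of medium, cytokines and compound every two to three days covers this.

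Counts need not track NFATc1 exactly, because fusion requires several competent cells, and partial inhibition can replace one giant cell with several small ones. This may shift the midpoint modestly, but cannot sustain counts when induction is almost abolished.

Counts should thus be near vehicle at 1–3 µM, slightly lower at 10 µM, roughly halved somewhere around 30 µM, and close to the no-RANKL level at 100 µM. Vehicle wells should contain large, spread, red-purple multinucleated cells. Intermediate doses should give fewer, smaller osteoclasts with fewer nuclei, among stained mononuclear cells. At 100 µM, wells should remain well populated with adherent mononuclear macrophages that are unstained or faintly stained, much like the no-RANKL wells.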